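Cold storage can preserve a sample's bulk without preserving its behaviour.

Frozen spores of a microsporidian parasite may still infect their usual nematode host, yet fail in a barely susceptible species. Storage probably weakens them, whether by freezing or ageing, and the host range looks too narrow.

Crude yeast membranes lose proton pump activity in the freezer, even with glycerol, while other enzymes supply a misleading signal. Both stocks seem to work while giving the wrong answer.

**Exercise**

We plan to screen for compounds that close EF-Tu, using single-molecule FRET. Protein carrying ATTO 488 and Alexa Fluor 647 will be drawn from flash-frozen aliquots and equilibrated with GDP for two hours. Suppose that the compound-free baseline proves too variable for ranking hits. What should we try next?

**Solution**

Every baseline assumes that stored material equals fresh, yet storage can change a sample without silencing it. Our aliquots correspond to the spores and membranes, although here the known trouble is an added signal. Even with 25% glycerol, thawed labeled EF-Tu can unpredictably show a population at efficiency 0.9–1. Its cause is unknown, and it can pass for compact protein, creating false hits.

Label a small batch, keep it dark on ice, and promptly repeat the GDP baseline several times. If thawing is responsible, the excess should disappear. Screen with never-frozen protein, and admit each frozen backup only if its fraction above 0.9 stays within the fresh replicates' variation.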